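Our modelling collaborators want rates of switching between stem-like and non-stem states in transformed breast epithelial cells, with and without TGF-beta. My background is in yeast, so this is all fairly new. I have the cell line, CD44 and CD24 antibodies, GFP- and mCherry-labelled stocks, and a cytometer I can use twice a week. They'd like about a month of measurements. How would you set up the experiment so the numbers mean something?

I'd sort the two states and follow each as it regenerates the other, measuring growth alongside, because faster growth of one state can look just like switching. Book a sorter, since an analyser can't collect cells, and isolate CD44-high/CD24-low (stem-like) and CD44-low/CD24-high cells from both coloured stocks. Aim for at least 98% purity and record it as your day zero.

Choose the medium first, since your rates will be specific to it. For HMLER-type cells, I'd use adherent culture in DMEM/F12 with 10% serum, 10 ng/ml EGF, 10 µg/ml insulin and 0.5 µg/ml hydrocortisone. Both states can hold for a month in this, so baseline switching may be rare. In serum-free mammosphere medium, attached stem-like cells can produce non-stem cells while the sorted non-stem fraction dies, leaving no reverse rate to measure. This varies between labs, so check both fractions' viability and markers in your chosen medium.

Set up each fraction alone, an unsorted control, and a 1:1 mixture of GFP stem-like with mCherry non-stem cells, plus the colour swap. Colour then records where a cell started, while the antibodies report its current state. Grow everything with vehicle or TGF-beta1, typically 2 to 5 ng/ml, refreshed every two to three days. Aim for three independent sorts, dropping the single-fraction cultures from repeats if the workload is too much.

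Measure twice weekly for four weeks, collecting at least 20,000 live single cells per sample. Record cell counts, viability and split ratios every time. Unlike yeast, these cells need detaching, so use a consistent, gentle Accutase treatment. Keep them below about 80% confluence and stick to one medium lot, as density and serum both influence state.

CD44-APC and CD24-BV421 avoid most overlap with your labels if you have a violet laser. Include a viability dye, single-colour controls and fluorescence-minus-one controls, and keep settings and gates fixed. Spend two weeks piloting the medium, panel and dose, since TGF-beta can also arrest growth.

Give the modellers raw files, counts and fractions, including intermediate cells, so they can fit two switching rates and two net growth rates per condition. Ask them to allow for a lag after adding TGF-beta and to test the fit by predicting the unsorted culture. If switching is too rare to distinguish from sort contamination, follow single-cell clones. Finally, these markers are only a proxy for stemness, so compare the fractions in a mammosphere assay.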